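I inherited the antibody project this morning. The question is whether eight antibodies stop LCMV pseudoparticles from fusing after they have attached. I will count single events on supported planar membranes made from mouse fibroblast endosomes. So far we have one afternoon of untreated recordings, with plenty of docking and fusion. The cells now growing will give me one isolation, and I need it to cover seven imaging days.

My hits will be particles that bind without fusing, so I must avoid anything else that produces that picture. Freezing the endosomes can produce it, because after −80 °C storage they may assemble into faulty membranes with docking intact. I will therefore skip my usual aliquot box, hold the suspension at 4 °C and finish within fourteen days, preparing membranes as I go.

That window comes from Lassa pseudovirion work and is unproven for my system. I need my own fresh baseline for membrane smoothness and fused/docked fraction, followed by the same checks without antibody each day.

I will report inhibition as 1 − (fraction with antibody / same-day fraction without it). Fusion could slip by about a quarter during storage, and comparing against day one would credit that loss to an antibody. I will leave time to image a third more particles toward the end, adjusting to what the controls show. A much steeper drop means a new isolation, as does each biological replicate.

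The tube gets a "do not freeze" label before I harvest.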